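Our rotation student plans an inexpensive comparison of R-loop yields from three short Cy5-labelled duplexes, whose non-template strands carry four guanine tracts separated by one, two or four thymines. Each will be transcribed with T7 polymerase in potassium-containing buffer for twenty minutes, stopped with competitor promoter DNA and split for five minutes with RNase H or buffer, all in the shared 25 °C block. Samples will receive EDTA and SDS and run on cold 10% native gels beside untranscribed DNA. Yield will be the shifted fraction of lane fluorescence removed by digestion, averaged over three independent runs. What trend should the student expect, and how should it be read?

We would expect the one-thymine duplex to form the most R-loop and the four-thymine duplex the least, since denser guanines strengthen the hybrid and shorter loops help the displaced strand fold into a quadruplex. We are only moderately sure of that order, and less sure that this measurement will show it.

The competitor lets engaged polymerases finish, but on such short templates that should take seconds. Cy5 can alter mobility, though all three constructs and their untranscribed references carry it. SDS may precipitate with potassium in the cold, yet that should mainly take down protein and affect both halves of each split alike.

Potassium worries us more for what it does before the stop. The transcript carries the same guanine tracts as the non-template strand, so potassium can stabilize quadruplexes built jointly from RNA and DNA, as well as those in the displaced strand alone. RNase H cuts RNA paired with the template but should leave either kind of quadruplex standing. Five minutes at 25 °C may be far too short for these to unfold and let the duplex close, and a cold gel would help preserve them. A real R-loop could therefore be digested and still run shifted, dropping out of our yield. Because that risk is greatest with one-thymine loops, the trend could flatten, peak at two thymines or reverse, and do so reproducibly in all three runs.

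So we should have the student run the comparison with a matched set in which lithium replaces potassium, and report total, removed and resistant shifts separately for both salts. If the resistant shift grows as loops shorten and largely vanishes in lithium, we would read the potassium yields as lower bounds that cannot rank R-loop formation. If digestion returns nearly everything to the duplex position, we can take the ranking as measured.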